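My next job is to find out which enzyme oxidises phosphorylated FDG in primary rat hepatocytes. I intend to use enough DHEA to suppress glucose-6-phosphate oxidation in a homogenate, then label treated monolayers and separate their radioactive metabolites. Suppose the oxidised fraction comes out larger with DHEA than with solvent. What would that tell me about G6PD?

Ordinarily I would cross G6PD off, but inhibition in a homogenate may not predict which way FDG metabolism moves in cells. In HT29, DHEA and G6PDi-1 increase uptake and the oxidised fraction, although G6PD knockdown alone shrinks that fraction and H6PD knockdown barely shifts it. Labs' findings differ, and for hepatocytes this is a risk I need to check.

I'll measure both quantities against solvent in intact monolayers. Then I'll silence each enzyme separately without drug, verify by immunoblot, and credit whichever depletion lowers the fraction against a non-targeting control.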